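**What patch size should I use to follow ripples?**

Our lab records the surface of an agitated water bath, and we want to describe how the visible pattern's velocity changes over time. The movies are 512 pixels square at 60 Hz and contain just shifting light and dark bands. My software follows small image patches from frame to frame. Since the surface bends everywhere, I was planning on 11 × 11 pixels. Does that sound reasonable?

Those bands arise as moving slopes on the water redirect light toward the camera. Similar slopes make similar bands, and each changes shape as it travels, so a tiny patch may match its neighbor better than its own successor. Even a standard 31 × 31 Kanade-Lucas-Tomasi window can jump this way, giving overly broad, heavy-tailed velocities and weakened correlations.

Go up to **roughly 129 × 129, with a single pyramid level**. Many bands together are harder to confuse, and dropping the coarse levels keeps remote matches out of range. Also allow about 8 pixels of forward-backward error, as a quarter-pixel cutoff can eliminate most water tracks.

This is a rule of thumb with only qualitative support. Overlay tracks from 31-, 65- and 129-pixel patches on a brief clip, checking for sudden spikes and counting survivors. Choose a smaller patch only if it jumps no more often. The large one runs slower and blurs finer motion, and at any size you are measuring the pattern's movement, which can differ from the liquid's.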